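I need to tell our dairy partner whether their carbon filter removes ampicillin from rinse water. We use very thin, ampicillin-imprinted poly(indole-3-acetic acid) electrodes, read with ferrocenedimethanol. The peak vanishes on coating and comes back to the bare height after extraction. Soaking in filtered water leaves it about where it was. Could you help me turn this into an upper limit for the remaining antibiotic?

You cannot set a limit yet. Once a film stops obstructing ferrocenedimethanol, bound ampicillin may leave the peak unchanged, making contaminated water look clean. Remeasure on new electrodes with 10 mM ferricyanide at pH 7.4. Its smaller current is useful because it shows that the film still controls the reaction. Confirm that extraction gives only partial recovery, I₀, then incubate, read I and calculate (I₀ − I)/I₀. This choice is not established for your sensor, so run standards, blanks and non-imprinted controls. Report a limit only where spiked filtrate is reliably detected.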